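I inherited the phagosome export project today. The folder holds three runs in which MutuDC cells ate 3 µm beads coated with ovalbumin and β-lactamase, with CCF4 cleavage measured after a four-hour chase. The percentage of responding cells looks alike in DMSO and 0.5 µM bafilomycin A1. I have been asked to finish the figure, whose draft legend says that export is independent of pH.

That legend assumes the drug abolished acidification, and I can find nothing here that measures it. This dose can leave a small pH drop, which might be all export needs. Reports from different labs disagree, so I must look in our own cultures. Nor can I assume that this line keeps its phagosomes near neutral as primary cDC1s do.

First I will couple pHrodo to the same beads, coat them with ovalbumin and sample untreated, DMSO and bafilomycin cells across all four hours. I will stain external beads with antibody on ice, gate them out and run the cells at once, alive and cold.

Next comes the comparison that matters. A drug signal can look tiny beside DMSO and still have climbed, so I will calculate (drug − start)/(DMSO − start). I cannot call that a pH without calibrating with ionophores in known buffers.

Then I need an independent way to neutralise. I will find the lowest ammonium chloride concentration that keeps pHrodo flat, check that it spares the CCF4 readout, and keep it present throughout an export run alongside DMSO and bafilomycin.

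Would I even notice partial inhibition? Halving the cargo may move the percentage by just a few points. I will titrate β-lactamase, making up total protein with ovalbumin, and compare cells holding one bead.

Finally, I will let the pattern choose the legend. Export surviving both treatments, with neutralisation verified, means acidification is dispensable within our sensitivity. Inhibition by both would support a requirement. If bafilomycin neutralises partly and only the base blocks export, mild acidity may matter, though ammonium chloride also swells compartments and changes trafficking. If calibration shows complete neutralisation by bafilomycin throughout, my worry disappears.

Until then, the legend will read: "Bafilomycin did not detectably reduce export, suggesting that strong acidification is not required. A need for mild acidity remains possible."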